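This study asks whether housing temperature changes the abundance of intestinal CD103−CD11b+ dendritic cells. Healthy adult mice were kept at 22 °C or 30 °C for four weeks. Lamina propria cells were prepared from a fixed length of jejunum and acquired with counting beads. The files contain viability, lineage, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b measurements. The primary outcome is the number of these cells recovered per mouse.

**Choice of gate.** CD64 exclusion is insufficient in mouse colon, where about 30% of the CD103−CD11b+ gate is a CD14+ mixture of CD26+ dendritic cells and CD26− macrophages that lack CD64. Separating those requires CD14 and CD26 together. Our samples are jejunal, and both CD14+ populations are essentially absent from the resting small intestine. We will therefore use the standard gate on the existing files.

**Counting.** We will select live, lineage-negative CD45+MHCII+ single cells and exclude Ly6C+ and CD64+ events. We will then gate CD11c+CD24+ cells and take their CD103−CD11b+ subset. Boundaries will be set from staining controls by an analyst who does not know the housing assignments. Recovered cells will equal gated events multiplied by beads added, divided by beads acquired, and scaled for the share of the digest stained.

**Comparison and reporting.** Each mouse will contribute one count. We will estimate the difference between temperatures with a confidence interval, allowing for shared cages. The population will be reported as CD103−CD11b+ dendritic cells, with no correction factor or additional staining.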